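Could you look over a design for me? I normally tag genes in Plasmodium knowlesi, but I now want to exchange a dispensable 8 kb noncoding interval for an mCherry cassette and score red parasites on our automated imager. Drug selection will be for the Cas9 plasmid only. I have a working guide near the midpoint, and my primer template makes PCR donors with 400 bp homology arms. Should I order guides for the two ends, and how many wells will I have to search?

Your midpoint guide is enough to start with. The thing to change is the primer template, which should give 800 bp arms.

Each arm will sit about 4 kb from the cut. In P. knowlesi, the edited share of survivors declines only gradually over kilobases, and longer arms win back much of the decline. Although 400 bp serves well for tagging beside a cut, it gives low, erratic yields at 5 kb, where 800 bp leaves roughly half of the survivors edited. That figure comes from reporter donors with one guide at one dispensable locus, so your fraction may differ.

1. Amplify 800 bp immediately outside each end of the interval, and join the arms to the cassette by PCR.
2. Transfect this donor with the Cas9 plasmid and select.
3. Image after the culture recovers, since unintegrated donor can give an early signal. Count red parasites as a share of all parasites.
4. Clone, because the culture will be mixed.

Budget for an ordinary cloning plate, and keep clones whose PCRs show both integration and loss of the interval.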